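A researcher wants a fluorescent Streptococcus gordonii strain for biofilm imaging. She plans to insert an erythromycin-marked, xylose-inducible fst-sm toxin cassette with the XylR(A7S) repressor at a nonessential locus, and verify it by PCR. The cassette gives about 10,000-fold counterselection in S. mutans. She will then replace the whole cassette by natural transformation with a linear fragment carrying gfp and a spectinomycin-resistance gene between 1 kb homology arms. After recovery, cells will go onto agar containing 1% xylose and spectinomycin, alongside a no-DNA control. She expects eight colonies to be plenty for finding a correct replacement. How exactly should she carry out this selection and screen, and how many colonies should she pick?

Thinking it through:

The first thing I wonder is whether the 10,000-fold counterselection will carry over from S. mutans. It might not, since xylose uptake, repression and toxin sensitivity can all differ between species. But her incoming fragment carries spectinomycin resistance, so untransformed cells should die even if the toxin performs poorly. The same goes for cells that escape by mutating the cassette. A false positive would need spontaneous resistance or an aberrant integration, and both should be rare beside double crossovers through 1 kb arms in such a transformable species.

Next I consider what the cells do on the plate. S. gordonii releases hydrogen peroxide, and a dense inoculum could inhibit nearby transformants, but ordinary dilutions and anaerobic incubation make that a small concern. A fresh transformant could also retain an unreplaced chromosome copy and die on xylose. Her recovery period should let those copies segregate while resistance is expressed. Neither effect is likely to favour incorrect colonies.

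So I would add the fragment to competent cells, allow about two to three hours for uptake and recovery, and spread undiluted, tenfold and hundredfold diluted samples on 1% xylose with spectinomycin at her established selective concentration. The no-DNA control gets identical treatment. After one to two days at 37 °C, anaerobically, that control should be blank or nearly so. She can then restreak isolated colonies on the same medium, patch for erythromycin sensitivity, and confirm both junctions by PCR with outside primers, along with loss of the toxin cassette. Finally, she should sequence the insert in the chosen clone and check fluorescence after exposure to air, which GFP needs to mature.

I expect most colonies to be correct, and even if only half were, eight picks would miss just once in 256 attempts. I am confident she can go ahead as planned and pick eight.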